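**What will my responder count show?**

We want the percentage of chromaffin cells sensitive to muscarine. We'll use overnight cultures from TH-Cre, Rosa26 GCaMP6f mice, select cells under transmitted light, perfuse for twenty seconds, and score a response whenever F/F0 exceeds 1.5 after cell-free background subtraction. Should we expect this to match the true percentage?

**Best answer**

One cutoff assumes that light reports activity equally in every specimen, yet tissue makes its own variable optical contribution. Through a mouse's cleared skull, for example, running can mimic neural activation, possibly because vessels narrow and absorb less light.

Your error should run downward. Autofluorescence probably dominates F0 in poorly labelled cells, and if GCaMP supplies 7% of baseline, a real threefold rise reads as 1.14. You would call that cell insensitive.

TH-Cre expression is patchy, and F/F0 doesn't rescue the dimmest cells, whose nicotinic ratios are about sevenfold smaller with normal kinetics. Finish each recording with nicotine, plot that response against baseline brightness, and check expression by GFP staining. Report percentages by brightness group, leaving faint negatives unresolved, or consider Sox10-Cre for more even labelling.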